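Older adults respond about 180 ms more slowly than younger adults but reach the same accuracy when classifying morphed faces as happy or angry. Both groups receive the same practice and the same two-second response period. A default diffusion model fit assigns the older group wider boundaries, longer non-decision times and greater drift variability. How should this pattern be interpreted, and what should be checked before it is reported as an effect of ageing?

The usual reading is that older adults respond more cautiously and take longer over encoding and movement, both well-established findings. Greater drift variability is much less secure, because that parameter is poorly estimated and readily absorbs model misfit.

Check the deadline first. The same two seconds presses harder on the slower group, who may lose more responses or accept weaker evidence as time runs out, even without a timeout penalty. That urgency produces slow errors, which a fixed-boundary model explains by raising drift variability, often shifting boundary and drift estimates too. Not every task produces urgency, so compare timeouts and accuracy across RT quantiles by group. Look for rare timeouts together with accuracy falling to roughly chance at the deadline, since enough drift variability to cause that fall would produce many timeouts. Then fit fixed and collapsing boundaries, for example in PyDDM, accounting for the cutoff and allowing drift variability in both. Check predicted timeouts and late accuracy alongside BIC, which rare late trials barely affect. If responses end well short of two seconds, this concern recedes.

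Next, let drift vary with morph level and allow a bias towards either emotion. Pooling easy and ambiguous faces inflates drift variability, and the groups may place the happy/angry transition differently.

Finally, simulate and refit data at your trial counts, with equal drift variability in both groups, to see whether a spurious difference emerges. Also check whether visual acuity accounts for the longer non-decision times.

Report effects that survive these checks as age-group differences, with intervals, since a cross-sectional comparison cannot isolate ageing. If the models cannot be distinguished, lead with the slowing at equal accuracy and test a longer deadline next.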